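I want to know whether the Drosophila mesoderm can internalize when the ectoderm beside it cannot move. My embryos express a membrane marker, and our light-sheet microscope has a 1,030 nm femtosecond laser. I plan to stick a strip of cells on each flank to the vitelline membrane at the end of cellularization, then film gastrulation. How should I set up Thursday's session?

Put the focus exactly where the epithelium meets the vitelline membrane, and refocus along each strip as the egg curves. That placement gives an anchor that lasts through invagination. Aiming just 2–5 μm into the cells gives one that resists at first, then detaches, so the mesoderm may internalize and wrongly appear independent of the flanks. This rule comes from practical experience, and holding times have not been calibrated. Follow both strips on kymographs until invagination would be complete. If either resumes ventral movement, count it as released and correct the depth in your next embryo.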